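A fine mist of oil reveals a ring around a surfactant-producing bacterial colony. Its width reflects how far the surfactant moves as well as how active it is, so a potent strain can rank low, probably because its peptides dissolve poorly.

Merged land cover maps give each place a score for each habitat. Those scores fall where the original maps disagree, so a plant growing in poorly classified terrain can appear to dislike forest, grassland and cropland alike. Both comparisons confuse a side influence with the target property.

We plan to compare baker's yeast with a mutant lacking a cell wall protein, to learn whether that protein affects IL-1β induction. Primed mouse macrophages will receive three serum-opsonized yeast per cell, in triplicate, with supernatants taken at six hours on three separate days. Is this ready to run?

The groups may differ in a second trait that boosts the readout, flattering whichever has more.

| Measure | Target | Side influence |
|---|---|---|
| Ring width | Activity | Mobility |
| Habitat score | Cover | Agreement |
| IL-1β | Induction per yeast | Number engulfed |

Opsonized bacterial mutants can be engulfed more than their parents, possibly hiding weaker induction. For this yeast, that is a suspicion to test.

The plan needs additions, because equal numbers offered need not be equal numbers internalized. Measure both strains' uptake and IL-1β with and without opsonization, distinguishing internal yeast by staining before and after permeabilization. Release may not need ingestion, and opsonization may suppress it, so require matched internal loads or a verified uptake block in both strains before explaining any result by uptake.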